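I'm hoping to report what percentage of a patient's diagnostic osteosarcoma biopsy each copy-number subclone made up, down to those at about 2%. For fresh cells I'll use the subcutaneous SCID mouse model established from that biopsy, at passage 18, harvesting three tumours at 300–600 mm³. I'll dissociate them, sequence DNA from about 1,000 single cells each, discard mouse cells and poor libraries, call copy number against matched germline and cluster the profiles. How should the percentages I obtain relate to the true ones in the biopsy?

Passage 18 puts many rounds of transplantation and regrowth between these cells and the biopsy. Even a 20% advantage per passage compounds to roughly a 27-fold change in the ratio of two clones. Engraftment can also eliminate clones, and unstable osteosarcoma genomes generate new ones.

Your percentages will therefore describe the xenografts, with no dependable conversion to the biopsy. A thousand cells can sample a 2% clone, but cannot recover its original frequency, and three agreeing tumours may simply share the same history of selection.

For biopsy percentages, sequence single nuclei from frozen original tissue. If only fixed tissue remains, bulk sequencing or FISH can assess major clones, though probably not down to 2%.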